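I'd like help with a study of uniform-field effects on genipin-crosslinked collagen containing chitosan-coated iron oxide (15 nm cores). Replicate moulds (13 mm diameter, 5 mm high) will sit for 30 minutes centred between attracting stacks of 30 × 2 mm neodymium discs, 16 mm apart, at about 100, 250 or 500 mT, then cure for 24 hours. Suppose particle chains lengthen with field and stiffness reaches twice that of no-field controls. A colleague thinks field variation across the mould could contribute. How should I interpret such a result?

Let's sketch the geometry. A thin disc magnet acts like a current loop around its rim, so two of radius 15 mm placed 16 mm apart are close to a Helmholtz pair. Our gel extends only 2.5 mm axially and 6.5 mm radially from the centre, where the gradient vanishes. We get rough variations of 1 to 3% along the axis and 4 to 10% towards the rim, with thicker stacks at the upper end. Our settings differ by twofold or more, so that spread cannot blur them together.

Could the remaining gradient move enough material to change stiffness? At worst we have roughly 10 T/m near the rim. A 15 nm core with a moment around 5 × 10⁻¹⁹ A·m² then drifts only tens of micrometres in 30 minutes, even in water, and less in thickening collagen. Reshaping the gel's composition would take millimetres. Micrometre-sized clusters travel much faster and could shift somewhat at the highest setting, but neighbouring clusters expose each other to gradients roughly a thousand times larger than the applied one. We therefore expect local chaining to dominate, and substantial migration should show as uneven brown colour or a centre-to-rim difference in chain density.

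We should also remember that these cores approach saturation over this range. That would make the gain from 250 to 500 mT modest, but it takes nothing away from the comparison with no field.

We can reasonably read your result as the effect of an approximately uniform field, which organizes particles into chains and produces a gel up to twice as stiff along the tested direction. The variation your colleague raises exists but is unlikely to explain the doubling. Report the centre and rim fields with the particle distribution, and describe chain reinforcement as the likely mechanism, possibly helped by accompanying collagen alignment.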